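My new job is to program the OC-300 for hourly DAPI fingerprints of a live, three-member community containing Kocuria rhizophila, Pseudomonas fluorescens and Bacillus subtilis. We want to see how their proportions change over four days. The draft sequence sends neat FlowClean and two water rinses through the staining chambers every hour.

Live Kocuria will enter freshly cleaned chambers. In pure culture, its fingerprint shifts slightly after neat or 10% FlowClean despite two rinses, and neat cleaner removes some species no better than water. A 1% wash cleans much like 10% without shifting it, leaving roughly 1–4% carryover.

Our mixture might differ, so I'll split one sample and compare water, 1% and neat washes, with blanks between samples. If 1% keeps the water-only pattern and cleans about as well as any, every cycle gets 1% in ultrapure water through the whole path, then two rinses.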